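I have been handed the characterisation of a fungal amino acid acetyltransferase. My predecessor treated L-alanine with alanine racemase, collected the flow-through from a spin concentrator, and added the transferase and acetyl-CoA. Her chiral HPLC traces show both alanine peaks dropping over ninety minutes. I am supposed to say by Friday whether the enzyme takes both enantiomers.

If any racemase got through that concentrator, an L-specific transferase would empty both peaks, because D-alanine would keep replacing the L-alanine consumed. So I need to know which acetylalanine enantiomers formed. I will resolve those, and offer each pure alanine separately without racemase. I will also spike her flow-through with L-alanine and watch for new D-alanine for ninety minutes, since an unspiked racemate would look unchanged either way. Any activity means removing it differently and retesting. I will write "both" only if each gives its own product without racemisation.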